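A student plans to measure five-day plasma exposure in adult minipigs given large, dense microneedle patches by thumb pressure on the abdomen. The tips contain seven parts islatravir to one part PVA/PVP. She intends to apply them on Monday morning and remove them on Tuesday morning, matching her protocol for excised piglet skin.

Keep the patches covered and in place until Wednesday morning, a full 48 hours.

**1. What would Tuesday removal cost her?** She would lose nearly all delivery, with under 1% absorbed. These tips can take two days or more to dissolve in live minipigs.

**2. Why can't excised skin set the schedule?** It takes up about a third of the load within a day, greatly overstating delivery in the living animal.

**3. What should she expect from waiting?** Roughly 5–60% is absorbed, varying by animal, and plasma drug lasts at least five days. She should book Wednesday.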